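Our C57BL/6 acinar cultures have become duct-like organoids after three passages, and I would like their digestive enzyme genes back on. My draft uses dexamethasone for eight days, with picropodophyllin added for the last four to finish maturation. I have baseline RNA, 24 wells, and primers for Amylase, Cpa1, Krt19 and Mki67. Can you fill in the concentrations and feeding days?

Make two changes to the draft: move picropodophyllin to the beginning, and stop both drugs on day 4. They trigger the return to acinar identity, then get in its way. Late dexamethasone lowers Amylase and Cpa1, while late picropodophyllin lowers at least Amylase.

Give 10 µM dexamethasone together with 0.2 µM picropodophyllin at the day 0 and day 2 feeds. Exchange the entire volume for base lacking both on days 4 and 6, then harvest on day 8.

The base throughout is Advanced DMEM/F12 without EGF, containing B-27, HEPES, GlutaMAX, 1 mM each of nicotinamide and N-acetylcysteine, 4 µM CHIR-99021, 5 µM DAPT, 0.25 µM CP-673451, and 2 µM each of JNK-IN-8, IDE1, DMH1 and tofacitinib.

Divide your wells among this schedule, base alone and continuous exposure, collecting RNA on days 4 and 8. Let Amylase and Cpa1 decide, because either drug schedule will give a reassuring drop in Krt19 and Mki67. Evidence on timing is limited and four days may not be optimal, so repeat with other mice.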